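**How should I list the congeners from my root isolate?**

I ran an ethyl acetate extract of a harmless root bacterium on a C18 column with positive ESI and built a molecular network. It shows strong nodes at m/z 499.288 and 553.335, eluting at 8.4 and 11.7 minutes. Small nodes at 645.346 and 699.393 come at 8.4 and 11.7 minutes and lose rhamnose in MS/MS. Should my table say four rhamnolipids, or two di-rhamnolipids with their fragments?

**Best answer:** Your small nodes have exactly the retention times of the large ones that are 146.058 Da lighter. With matching chains, a genuine di-rhamnolipid should normally come off first. You probably have two mono-rhamnolipids, which neither of your options allows for.

Rhamnose freed in the source seems able to attach to intact molecules. The product has a di-rhamnolipid formula, can lose sugar in MS/MS and can get its own node, so none of that proves biosynthesis.

Plot each pair's ion chromatograms together. If the shapes match and there is no separate heavier peak, count one compound. Then establish which, since true di-rhamnolipids do shed sugar. Match retention against mono and di standards, making sure they separate. The addition is not widely documented, so also check whether the pure mono standard, at a comparable concentration, gives the heavier ion. Without standards, purify the peak and run HSQC, where one rhamnose gives one anomeric correlation.

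Meanwhile, list two putative mono-rhamnolipids and footnote 645.346 and 699.393 as probable source artifacts.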